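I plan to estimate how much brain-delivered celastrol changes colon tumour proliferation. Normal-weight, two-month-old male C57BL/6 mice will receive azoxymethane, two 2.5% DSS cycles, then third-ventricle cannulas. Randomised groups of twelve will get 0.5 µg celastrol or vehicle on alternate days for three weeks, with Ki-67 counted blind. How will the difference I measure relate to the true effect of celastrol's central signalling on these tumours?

The main question is whether celastrol leaving the brain could act on the tumours directly. In a roughly 25 g mouse, 0.5 µg is about 0.02 mg/kg. Even if all of it reached the circulation, that would be roughly fifty times or more below the milligram-per-kilogram doses generally used against tumours, and alternate-day dosing leaves little scope to close that gap. A meaningful direct effect on the colon is unlikely.

Both groups share the carcinogen, colitis, surgery and injections, while randomisation and blind counting guard against allocation and scoring bias. Celastrol's appetite suppression is also weak in lean mice, and any centrally driven change in feeding would be part of the effect you are estimating.

Average the Ki-67 index within each mouse, and report the group difference with its confidence interval, since these tumours vary enough for twelve mice per group to miss a small change. That difference should be a fair estimate of celastrol's centrally mediated effect at this dose and schedule, departing from it mainly through sampling error.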